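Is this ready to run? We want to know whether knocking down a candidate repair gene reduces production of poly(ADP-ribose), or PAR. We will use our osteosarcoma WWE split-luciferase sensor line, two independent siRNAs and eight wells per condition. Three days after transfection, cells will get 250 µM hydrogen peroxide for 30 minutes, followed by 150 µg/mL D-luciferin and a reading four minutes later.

You are relying on stressed cells to operate your measuring device. A broad insult can interrupt the steps that make a response visible while leaving the response intact. Leukaemia cells given a blocker of protein lipid modification, for example, express maturation genes but fail to display the surface markers, probably because transport is impaired.

In your assay, the corresponding step is turning PAR binding into light. If peroxide suppresses that in both control and knockdown cells, you could miss a real difference and drop a good candidate.

Your dose is about five times this sensor's ceiling. At 30 minutes, luminescence builds from around 12.5 to 50 µM, then declines, possibly through oxidative interference. A dose suitable for blots can leave it looking lifeless.

Change to 25 µM, and confirm that control-siRNA cells brighten over vehicle. Repeat the knockdowns and treatments in a matched line with the nonbinding WWE mutation R163A. Attribute a reduced response to PAR only if that mutant holds steady.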